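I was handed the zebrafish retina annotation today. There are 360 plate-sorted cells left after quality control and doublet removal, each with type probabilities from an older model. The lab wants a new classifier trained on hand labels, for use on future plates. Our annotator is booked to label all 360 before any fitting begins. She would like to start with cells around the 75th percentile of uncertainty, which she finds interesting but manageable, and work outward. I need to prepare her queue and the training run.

The essential step is to put all 360 cells in the queue and confirm that each has a decision before I fit anything. Given that, she can have the order she likes.

Her mention of the 75th percentile did make me pause. When only a small share of a dataset gets labeled, repeatedly picking from that band tends to train a worse classifier than picking at random, possibly because both the hardest cells and broad coverage are lost. In that situation I would remove artifacts separately and request the ten highest-entropy cells per round. But she is labeling everything. The uncertain tail and the easy cells all get in, and the training set has the same members whichever comes first.

So I will do the ordinary job.

1. I will compute H = −Σ p log₂ p from the old probabilities, convert it to percentiles, and sort by distance from the 75th.
2. I will give her marker expression for each cell, hiding the old model's call so that it does not steer her.
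3. She will assign a type or record why she cannot. Any suspected artifact will be judged individually.
4. I will reconcile her sheet with the full cell list and count the labels per type, noting any expected type that is missing.
5. I will evaluate a random forest on about 20 principal components over roughly ten stratified train-test splits, fitting the components within each training portion. I will report held-out balanced accuracy, which is the mean recall across types, and flag types too scarce to assess.
6. I will fit the final model on every accepted cell and save the preprocessing with it for future plates.

There is no reason to retrain between her sessions, because there is no choice of cells for an updated model to improve. I will send the queue as she requested.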